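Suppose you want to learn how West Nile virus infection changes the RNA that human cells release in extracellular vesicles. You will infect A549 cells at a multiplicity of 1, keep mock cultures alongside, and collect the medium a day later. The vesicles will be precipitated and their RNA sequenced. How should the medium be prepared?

**1. Most people would first precipitate the medium directly, or heat it and proceed once a plaque assay is negative. Why is neither enough?**

Untreated medium gives a pellet containing viral RNA, which can be mistaken for vesicle cargo. Heat removes detectable infectivity, but traces of that RNA remain, and a plaque assay cannot see them. With RNase A present during heating, viral RNA in the pellet becomes undetectable by endpoint RT-PCR. This is established for at least one West Nile strain under these culture conditions.

**2. What are the steps?**

Clarify the medium at 5,000 × g for 1 hour at 4°C. Add RNase A to 1 U/mL, then heat at 56°C for 30 minutes. Spin at 3,000 × g for 15 minutes at 4°C and precipitate the supernatant with ExoQuick-TC. Put the mock medium through every step too. Confirm inactivation by plaque assay before relaxing containment, and test the pellet for viral RNA by RT-PCR.

**3. Does the host RNA survive, and how would you decide whether to proceed?**

The pellets contain intact-looking vesicles and sequenceable miRNA and mRNA, but nobody knows what fraction is lost. Mock controls cannot expose a loss that affects every sample.

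To check, divide one infected harvest and add RNase to both halves. Heat one and hold the other at 37°C, remembering that it stays infectious. Process both alike, add spike-in RNA at lysis for normalisation, and measure viral RNA and two or three host vesicle RNAs by RT-qPCR. Do this first for any new strain, cell type or higher titre.

If viral RNA survives heating, or host RNA falls sharply or unevenly, try gradient or antibody separation. If only the unheated half contains detectable viral RNA and the host levels are similar, keep the treatment and sequence the preparations that test negative.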